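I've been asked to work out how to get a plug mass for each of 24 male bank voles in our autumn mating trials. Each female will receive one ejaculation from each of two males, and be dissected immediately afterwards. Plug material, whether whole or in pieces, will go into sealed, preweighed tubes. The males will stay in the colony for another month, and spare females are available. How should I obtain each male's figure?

Drying before weighing is the obvious worry, but sealed, preweighed tubes take care of that.

The harder part is that I need two individual measurements from material laid down in one confined space. It would be convenient to let a natural break divide it for me. But soft deposits can merge, and the resulting solid gives way wherever it is weakest, which needn't be where they met.

Here I'd be tempted to give the cervical piece to the first male and the rear piece to the second. In bank voles, though, a cleanly separated cervical piece can contain protein from both, with only part of the second male's plug lying behind it. I'd understate his plug and overstate his rival's retained material by the same amount, perhaps concluding that second males invest less. There's no correction factor, and the balance can't tell me how much of the first plug has been lost. Even isotope labelling wouldn't reliably turn a small sample into individual masses, because composition can vary along the plug.

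So I'll record each piece's position and mass, plus the total. For any suspected mixture, I'll enter both males' masses as missing, leave the case out of individual mass analyses, and report the number excluded. I won't take an intact plug as proof of one owner either, since it may be fused.

The figures I need can come from that spare month. I'll rest every male for at least a week, pair him alone with an unmated female, and weigh the whole plug from one ejaculation.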